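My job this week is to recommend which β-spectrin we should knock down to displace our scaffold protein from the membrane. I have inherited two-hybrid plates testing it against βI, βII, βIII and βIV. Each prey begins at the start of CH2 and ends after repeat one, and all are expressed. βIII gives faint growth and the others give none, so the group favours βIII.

Before choosing a target, I need to know whether those negatives mean anything. All four preys were cut at the same domain boundary, so all carry the first CH2 helix. In βI and βII, that helix can hold binding down even after CH1 is removed. I could therefore be ranking how well each fragment hides its site, and the best partner might be on a blank plate.

I will align the four proteins and remake each prey to begin just past that helix, at the equivalent of mouse βII residue 185. The C-terminal ends will stay fixed. For βIII and βIV this is an extrapolation, so each original goes beside its shortened version.

Next I will compare all eight on 3-aminotriazole from 0 to 200 mM, with steps at 1, 2, 5 and 10 mM. I will confirm expression and use empty bait and scaffold point mutants to look for stickiness, especially if every shortened prey turns positive.

Only then will I shortlist targets. The knockdown must still establish whether the interaction matters in cells.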